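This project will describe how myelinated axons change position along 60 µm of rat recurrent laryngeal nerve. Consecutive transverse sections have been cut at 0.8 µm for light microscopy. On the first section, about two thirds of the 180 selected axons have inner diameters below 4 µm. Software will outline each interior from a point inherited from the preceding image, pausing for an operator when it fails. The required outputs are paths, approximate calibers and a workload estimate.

Sampling. We will trace every section. For axons this small, wider spacing raises failures per step by more than it reduces steps, so total corrections increase. Tilt geometry will not be accepted as grounds for skipping, since it ignores wandering, shape change and misalignment.

Workload. Corrections will be budgeted as axons × images × the stop rate measured at the spacing used. Until pilot counts exist, any proposal to use every second or third section will be costed at about 1.35 or 1.45 times the full-series total. These factors are provisional and describe interruptions, not hours.

Pilot. Before any change of spacing, one subset with a representative size distribution will be traced over the same short length at full, half and one-third sampling. The comparison will use total stops.

Tracing and review. Aligned images will remain in grayscale, with roughly ten pixels across an axon. Unfillable interiors will be circled manually. We will review traces for jumps, capture by pale spaces between sheaths, and abrupt area changes expressed as percentages of each axon's mean.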